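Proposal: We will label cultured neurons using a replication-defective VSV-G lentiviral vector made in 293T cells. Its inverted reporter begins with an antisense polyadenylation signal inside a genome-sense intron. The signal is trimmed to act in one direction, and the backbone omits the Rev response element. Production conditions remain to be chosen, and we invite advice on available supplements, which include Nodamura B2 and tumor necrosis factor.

Review: Premature termination of the genome is unlikely, given the trimmed signal.

However, one supplement duplicates a safeguard built into the design. Overlapping safeguards compete for a single benefit, while each brings its own liabilities.

Both the intron and B2 counter double-stranded RNA. In ecotropic γ-retroviral vectors, adding B2 to the intron costs titer, conceivably through impaired packaging. Your yield might suffer too, but that needs testing. In VSV-G lentiviral production the intron performs only about as well as B2, possibly because spliced progeny re-enter producers and regenerate the duplex.

Specify production without B2. Admit each supplement only after its own test in three or more paired, DNA-balanced preparations. If titers are poor, look for competing splice sites around the packaging signal, then try 20 nM bafilomycin A1 for three hours before the next-day medium change, expecting only partial improvement.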